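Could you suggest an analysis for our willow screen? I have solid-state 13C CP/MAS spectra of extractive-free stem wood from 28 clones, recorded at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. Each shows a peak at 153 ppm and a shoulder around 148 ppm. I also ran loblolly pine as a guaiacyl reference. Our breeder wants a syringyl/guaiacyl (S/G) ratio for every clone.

Plan on constrained peak fitting. Subtracting the pine would rank your clones roughly correctly but about halve their ratios and compress the differences, probably because pine's own 153 ppm shoulder removes real S signal.

Fit one representative willow with pseudo-Voigt peaks at 153 ppm for S and 148.5 and 146.5 ppm for G, plus overlapping neighbors. Lock positions, widths and shapes, then fit every clone varying only amplitudes. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)]. Results differ between labs, so check several clones by HSQC NMR.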